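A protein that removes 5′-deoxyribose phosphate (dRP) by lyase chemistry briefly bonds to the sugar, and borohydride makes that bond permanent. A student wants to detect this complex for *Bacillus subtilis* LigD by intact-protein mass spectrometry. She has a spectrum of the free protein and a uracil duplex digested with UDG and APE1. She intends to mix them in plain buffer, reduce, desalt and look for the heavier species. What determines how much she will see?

Adduct yield depends on how much DNA the enzyme can act on. Taking release as the guide, usable DNA ≈ total dRP-DNA × fraction with its gap filled. Digestion leaves one template base unpaired, and plain buffer permits no synthesis, so that fraction is zero. LigD, unlike Pol β, could therefore give no signal despite being active.

She should raise the fraction by including 0.6 mM MnCl₂ and 10 µM templated dNTP. Because the filling requirement is inferred from endpoint gels, she should also trap a nucleotide-free sample and compare the spectra.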